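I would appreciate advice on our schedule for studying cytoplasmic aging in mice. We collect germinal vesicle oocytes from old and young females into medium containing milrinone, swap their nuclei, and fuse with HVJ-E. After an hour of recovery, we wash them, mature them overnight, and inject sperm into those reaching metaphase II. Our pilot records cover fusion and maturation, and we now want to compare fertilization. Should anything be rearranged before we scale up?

Most people would transfer, rest, mature, and then inject, and that is right here. Injection belongs first when manipulating metaphase II oocytes risks activating them before sperm arrives. Even there, reports conflict, so anyone adopting that order should test it against the usual one.

Your transfers happen at the germinal vesicle stage, when there is no metaphase II arrest to release and the cells are unready for sperm. Proceed as planned. Score the fraction of injected eggs with two pronuclei and a second polar body against unmanipulated oocytes matured alongside them.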